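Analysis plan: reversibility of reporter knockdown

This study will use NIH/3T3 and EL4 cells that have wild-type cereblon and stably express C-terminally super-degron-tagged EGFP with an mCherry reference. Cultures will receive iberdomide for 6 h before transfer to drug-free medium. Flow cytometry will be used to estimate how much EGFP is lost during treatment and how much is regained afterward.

The primary recovery estimate will come from cultures given 10 nM. Vehicle and 1 μM arms will undergo identical washes, and all arms will be sampled 0, 3, 6 and 24 h later. For each color separately, percent signal will equal 100 × treated median / time-matched vehicle median, after background subtraction.

We will not infer reversibility from the 3 h sample or fit a steadily rising curve to the 1 μM arm. At 0.1 and 1 μM, the gain seen at 3 h gives way to a loss at 6 h. By contrast, 10 nM acts almost as rapidly, removes nearly nine-tenths of the signal, and permits a sustained return to approximately 70%.

Why does the signal fall again after higher doses? The cause is unknown. Iberdomide that lingers or seeps out of cells might restart degradation, but that is conjecture, and the low dose avoids the fall whichever explanation is right.

We will therefore judge reversibility at 10 nM, calling recovery sustained only if it holds at both 6 and 24 h.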